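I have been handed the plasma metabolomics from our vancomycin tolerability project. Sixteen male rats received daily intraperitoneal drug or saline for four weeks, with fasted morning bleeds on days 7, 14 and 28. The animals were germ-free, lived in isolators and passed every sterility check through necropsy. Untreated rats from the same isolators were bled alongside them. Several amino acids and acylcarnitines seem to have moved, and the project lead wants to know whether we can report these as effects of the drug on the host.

Could anything besides the host be responding? In conventional rats I would worry about gut bacteria. Repeated intraperitoneal vancomycin can lower plasma secondary bile acids and hippuric acid much as oral dosing does, despite being cleared mainly by the kidneys. There I would want fecal drug levels and community profiles before calling any change systemic.

But that concern requires bacteria for the drug to act on, and these rats stayed germ-free throughout. Even if vancomycin reached the intestine, it had no microbial metabolism to disturb. The ordinary comparison with saline answers the question.

I will divide each value by the median of the untreated rats on that day and take log10. Then I will fit treatment and day as fixed effects, with rat as a random effect, contrast vancomycin with saline, and adjust for testing many metabolites. I will also look at kidney injury markers, since renal damage is one host effect that could explain the pattern.

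Whatever holds up goes into the report as a host response in germ-free rats.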